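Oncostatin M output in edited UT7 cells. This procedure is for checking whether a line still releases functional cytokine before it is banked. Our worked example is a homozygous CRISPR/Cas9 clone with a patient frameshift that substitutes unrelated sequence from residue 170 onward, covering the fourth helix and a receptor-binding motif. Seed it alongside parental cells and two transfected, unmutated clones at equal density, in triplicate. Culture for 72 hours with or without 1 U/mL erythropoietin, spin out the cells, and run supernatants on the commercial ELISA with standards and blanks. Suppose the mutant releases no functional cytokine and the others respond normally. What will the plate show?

I first wonder whether antibody binding will track function here. Active cytokine escaping detection is excluded by the premise, and is implausible with a receptor-binding helix gone. The reverse matters more: could inactive protein give a signal? Roughly two thirds of the 252-residue precursor remains, but replacing the fourth helix disrupts the bundle's core and removes a disulfide partner. I would expect misfolding and intracellular degradation, and anything secreted must still bind both sandwich antibodies. If parental cells gave a few hundred pg/mL against a detection limit near 10, both rough guesses, several percent of normal output would have to emerge with both epitopes intact. That is possible, but less likely than a blank.

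Next I ask whether the stimulus lasts. One U/mL erythropoietin is roughly 8 ng/mL, or a few hundred thousand molecules per cell at half a million cells per mL, against roughly ten thousand receptors. Uptake may lower it over three days, but OSM induction through STAT5 takes only hours, leaving ample time for accumulation. Because UT7 cells depend on growth factors, unstimulated wells may finish with fewer live cells. That would inflate the apparent induction without erasing the difference between genotypes.

I therefore expect the mutant to read at or near blank with or without erythropoietin. Parental cells and both unmutated clones should show low basal OSM and a clear rise with erythropoietin. That pattern fits the supposed loss, although the plate itself measures immunoreactive protein, so an unexpected mutant signal would need a bioassay before being called functional.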